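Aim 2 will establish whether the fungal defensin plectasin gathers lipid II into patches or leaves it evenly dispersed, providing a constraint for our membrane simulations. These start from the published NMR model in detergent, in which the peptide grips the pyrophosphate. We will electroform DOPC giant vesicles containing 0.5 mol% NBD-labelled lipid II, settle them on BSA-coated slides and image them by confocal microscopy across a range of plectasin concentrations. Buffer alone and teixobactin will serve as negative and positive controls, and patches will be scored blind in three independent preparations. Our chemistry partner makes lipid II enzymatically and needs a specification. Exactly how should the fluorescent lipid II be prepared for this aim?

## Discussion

The usual fluorescent lipid II carries NBD on the lysine side chain of the stem peptide, and that is probably what the partner would supply by default. This attachment also removes a positive charge and puts an aromatic group on the headgroup. Would plectasin notice?

The detergent model emphasizes the pyrophosphate, which makes the lysine look available. But a complex in micelles need not reveal the contacts that build an assembly on a bilayer, and plectasin is large enough to reach the stem peptide. If that region helps binding or packing between complexes, labelling it could yield uniform fluorescence even though native lipid II clusters. Teixobactin would not expose this failure, because it recognizes mainly the pyrophosphate and first sugar and tolerates stem variation. I could have a convincing positive control and still give the simulations a false constraint.

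The other materials worry me less. DOPC is fluid and should not form domains itself, while buffer alone will reveal patches caused by the BSA surface or probe aggregation. Moving NBD to the lipid tail has a cost, since this polar dye tends to loop toward the interface, but it preserves the entire recognition surface. I cannot be sure that lysine labelling would interfere, yet it seems the greater risk.

I would specify lipid II with NBD at the far end of the polyprenyl chain, kept as close to native length as possible. The partner should prepare the labelled polyprenyl phosphate first, then use MraY and MurG with UDP-GlcNAc and unmodified UDP-MurNAc-pentapeptide. The stem should be L-Ala-γ-D-Glu-L-Lys-D-Ala-D-Ala, with the lysine amine free and the glutamate unamidated, and the product should be purified and confirmed by mass spectrometry. As my one precaution, I would request a matching unlabelled batch and confirm that plectasin binds both comparably before using the tail-labelled material at 0.5 mol%.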